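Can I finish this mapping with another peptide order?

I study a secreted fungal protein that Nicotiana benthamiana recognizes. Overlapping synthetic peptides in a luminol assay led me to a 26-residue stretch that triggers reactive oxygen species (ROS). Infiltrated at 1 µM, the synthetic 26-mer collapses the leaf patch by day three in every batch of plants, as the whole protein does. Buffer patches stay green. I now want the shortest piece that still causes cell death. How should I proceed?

Best answer: Yes, order the shorter peptides.

Peptide mapping becomes misleading when a free core triggers ROS but fails to kill, since the same segment may kill when attached to a carrier such as His-tagged maltose-binding protein. In that situation, you would map death with purified fusions. Your synthetic 26-mer already kills reliably at 1 µM, so peptides are suitable for your elicitor.

1. Order stepwise truncations from each end, with the same terminal chemistry as the 26-mer. Ask for purity and mass confirmation, and check that each one dissolves.

2. Run dilution series of the whole protein and the 26-mer from roughly 1 nM to 1.5 µM. Choose a dose well above the concentration that gives half-maximal death. Keep 1 µM if it meets that condition.

3. Infiltrate the truncations at equal molarity. Put the 26-mer, the whole protein and a matching solvent control on each leaf, so that an unresponsive leaf cannot pass for an inactive peptide.

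4. Score on days two to five in three independent experiments. Count a peptide as negative at that dose when it repeatedly resembles solvent while the 26-mer kills.

5. Narrow each boundary one residue at a time. Then test a peptide trimmed to both boundaries, because cuts that are tolerated separately may not be tolerated together.

6. Measure ROS with the same series at 1 µM, retesting negatives at 10 µM. The two responses may have slightly different boundaries.

7. Replace the core residues with alanine one at a time and test both responses. Shared essential residues support a single epitope. Confirm that inactivating substitutions also abolish both responses in the whole protein.

Report the result as the shortest free synthetic peptide that caused death at your stated dose, and list the ROS minimum separately.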